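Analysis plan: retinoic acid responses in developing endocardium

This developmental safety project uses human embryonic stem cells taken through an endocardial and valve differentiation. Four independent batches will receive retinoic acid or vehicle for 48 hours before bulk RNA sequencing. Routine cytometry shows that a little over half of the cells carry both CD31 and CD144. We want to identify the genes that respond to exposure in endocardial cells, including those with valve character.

We will sequence CD144+ LEPR+ CLDN5− cells. The whole double-positive pool can include vascular endothelium, so its expression is approximately (1 − f)E + fV, where f is the vascular share and E and V are the endocardial and vascular levels. A treatment that merely shifted f would appear to regulate many genes.

Reagents will be qualified first. The LEPR and CLDN5 antibodies must recognise extracellular epitopes on unfixed cells. Live vascular endothelium will serve as the CLDN5 positive control, since an antibody against the cytoplasmic tail would let every cell pass as negative.

Each harvest will then be stained for viability, CD144, LEPR and CLDN5. CD31 may be dropped once all CD144+ cells are shown to carry it. LEPR is our positive marker because it covers both chamber and valve endocardium, whereas NPR3 selection would discard the valve cells.

We will gate live singlets, select CD144+ events, and plot LEPR against CLDN5 with boundaries from fluorescence-minus-one controls. LEPR+ CLDN5− cells will form the main sample and CLDN5+ cells its vascular comparator. We will record f for every batch and treatment. If LEPR is poorly resolved, both arms will use CD144+ CLDN5− cells, with LEPR enrichment verified afterwards.

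Libraries will be made only when qPCR shows CDH5 in both fractions, with more LEPR and much less CLDN5 in the main sample. As independent checks, ADGRG6, ART4 and TMEM108 should favour that sample, and PDGFB, A2M and PREX2 the comparator. If separation fails, we will seek other surface markers in human fetal single-cell data, examining valve, chamber and vascular clusters individually.

Exposure will be tested within each fraction, with batch as a blocking factor. Results will refer to fetal-like, endocardial-enriched cells, because valve and chamber cells remain together. The sort has had little validation, so we will pilot it on our embryonic line first.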